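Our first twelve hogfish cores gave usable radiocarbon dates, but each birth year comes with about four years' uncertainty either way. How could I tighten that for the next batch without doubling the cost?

Your best buy is probably a tighter reference curve. Assuming these fish hatched on the post-bomb decline, Δ14C falls only about 2 to 3‰ a year. A typical analytical error of 2 to 3‰ therefore accounts for about two years either way at 95% confidence, and much of the rest comes from reference scatter. Running everything twice would double the bill and gain you only a few months.

I would put six to eight analyses into known-age hogfish from your own area, using otoliths from young-of-year or one-year-old fish collected across the birth years you need. Agency archives are the place to ask. If there are no archived juveniles, mill the outer 0.2 mm beside the sulcus of adult otoliths collected in those years, and date each sample to the midpoint of its formation. Use them to estimate a local offset while keeping the regional slope, since so few points won't define a curve alone. Even a tightly fitting coral curve can sit above or below local fish, and you can't tell which from its site. Matching cores to one that is 5‰ high makes every fish about two years too young. Match nursery habitat where you can, because inshore and offshore water can differ. If nothing is archived, use the closest published known-age otolith series, allowing for a possible offset there too.

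Next, look at the coring. Hogfish otoliths are small, so it is easy to include later growth and pull the date forward. Use a juvenile otolith as your template, weigh every sample, and ask the facility what mass it needs for full precision. If your reported errors exceed about 5‰, small samples may be the main limit, and pooling both cores from a fish costs no extra analysis. Eye lens cores are a good alternative when you need the second otolith for counting, as they are much richer in carbon. Freeze the eyes and check a few against otolith cores first.

Before spending anything, recalculate your first twelve with the analytical error set to zero. Whatever uncertainty remains is what better measurements cannot remove. Two to three years either way is a realistic target for one fish. If your aim is to validate counts, test the average offset across all the fish instead, since twelve can pin that to a little over a year, plus any shared error in the reference.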